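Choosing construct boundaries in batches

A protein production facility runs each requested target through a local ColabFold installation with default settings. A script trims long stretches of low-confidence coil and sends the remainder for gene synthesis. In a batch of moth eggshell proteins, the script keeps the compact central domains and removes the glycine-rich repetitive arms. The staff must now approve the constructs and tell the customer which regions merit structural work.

Approving these cuts could discard regions that fold. ColabFold's MMseqs2 search can leave low-complexity repeats almost unaligned, and AlphaFold2 then tends to draw coil. Before trimming, count the non-gap sequences at every residue. Where the arms are poorly covered, search them unmasked with Jackhmmer against UniRef90, small BFD and MGnify, which can recover hundreds of times more sequences. Merge the hits, confirm that the arms gained depth, and predict again. Retain any recurring fold as a candidate for experimental testing. Evidence for this remedy is limited, and some repeats really are disordered.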